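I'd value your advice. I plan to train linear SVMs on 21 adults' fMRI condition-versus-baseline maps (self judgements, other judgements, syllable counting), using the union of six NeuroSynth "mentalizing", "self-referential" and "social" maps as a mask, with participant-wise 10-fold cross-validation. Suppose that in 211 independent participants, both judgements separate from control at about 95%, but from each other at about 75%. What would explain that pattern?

Let's draw three points and ask what separates them. Both judgements involve word meaning, trait evaluation and thinking about a person, while counting involves sound structure and a different kind of effort. Between self and other, most of that shared activity cancels, as does the common baseline. Would everything cancel? Familiarity and response time may not, so they could contribute to the remaining difference.

Next we should ask whether the mask creates the gap. It could omit useful voxels, but to explain twenty percentage points it would have to omit most of the information distinguishing self from other. Our broad union should include medial prefrontal cortex, posterior cingulate and the temporoparietal junctions, where that information is most expected. It was also chosen independently of our data, so it cannot leak labels. A whole-brain rerun would probably change little.

Could we simply have overfitted 21 people? Small training samples do cost accuracy on subtle contrasts, but overfitting cannot produce 75% in 211 independent participants when chance is 50%.

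So we would read this as a large shared social-judgement pattern plus a smaller, reproducible difference according to the target. The 95% reflects a broad task contrast, while the 75% shows that self and other are represented in overlapping but distinguishable ways.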